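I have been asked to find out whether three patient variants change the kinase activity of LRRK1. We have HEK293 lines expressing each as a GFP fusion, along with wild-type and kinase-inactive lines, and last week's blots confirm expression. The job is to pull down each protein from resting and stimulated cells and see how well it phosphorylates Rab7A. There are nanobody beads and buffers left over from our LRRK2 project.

The leftover lysis buffer is the first thing to replace, because it contains 1% Triton X-100. LRRK1 is recovered normally from Triton but has low activity, so I could get convincing bands while underestimating every variant. Either 0.3% CHAPS or 1% digitonin keeps activity closer to that of recombinant enzyme. I will use CHAPS, which is cheaper.

My buffer will be 50 mM HEPES pH 7.4, 0.3% (w/v) CHAPS, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. At the last moment I will add 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.

After overnight serum starvation, the stimulated dishes get 160 nM PMA for 30 minutes. I will lyse each 10 cm dish in 0.5 mL on ice for 15 minutes, then spin at 17,000 × g for 10 minutes at 4 °C. Each 1 mg of lysate goes onto 10 µL of nanobody beads for two hours in the cold.

The washes must also be free of Triton. I need two in HEPES buffer with 500 mM NaCl, one with 150 mM NaCl and one in kinase buffer. The beads then get 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. I will blot for phospho-Ser72 and calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal. The inactive line sets the background, and PMA should lift wild-type activity roughly sevenfold.

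Evidence for the detergent effect is limited, so before touching the variants I will compare matched wild-type dishes in Triton and CHAPS beside recombinant LRRK1.

If we later just blot cellular phospho-Rab7A, the old buffer will do. The milder detergents extract only about half as much Rab7A, so I must not compare raw bands between buffers.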